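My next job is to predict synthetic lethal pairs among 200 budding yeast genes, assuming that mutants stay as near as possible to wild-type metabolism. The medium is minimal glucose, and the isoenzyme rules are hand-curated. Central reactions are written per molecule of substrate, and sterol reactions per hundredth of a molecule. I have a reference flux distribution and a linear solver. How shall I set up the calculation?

Misassigned isoenzymes are the familiar source of false pairs, but the curation covers that.

I still have to define "near", which means combining many differences measured on unrelated scales. Whenever these are simply added, the author's conventions become hidden priorities.

If I add flux differences, as minimization of metabolic adjustment (MOMA) does, sterol fluxes look a hundred times larger than they would per molecule. The solver will defend them by disturbing other pathways. Growth may rise or fall, and discrepancies build with multiple deletions, so I could both invent and miss lethal pairs.

Summed flux distances, absolute or squared, depend on coefficient scaling, while turnover distances don't. I'll separate reversible reactions into two directions, reference included, and define turnover as each internal metabolite's total production. For each pair, I'll block the disabled reactions and minimize the summed absolute turnover changes at steady state, within bounds. Before trusting the biomass flux, I'll rewrite the sterol reactions per molecule, convert their bounds and reference, and verify that growth holds still.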